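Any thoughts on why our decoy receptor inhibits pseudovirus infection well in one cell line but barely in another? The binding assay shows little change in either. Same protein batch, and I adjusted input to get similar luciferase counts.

My best bet is that the resistant line has more receptor, or enters faster, so the few spikes that the decoy leaves free are enough. Unchanged binding fits this, because bulk attachment often runs through heparan sulfate or lectins while the decoy blocks the subsequent receptor step. Compare surface receptor by flow cytometry and run a full decoy titration on both lines, preincubating with virus for an hour at 37°C. A curve shifted to the right supports this explanation, and sorting for lower expression should restore sensitivity.

Matching luciferase counts may also have introduced a difference. If the resistant line needed much more virus, the extra particles and shed envelope protein could be soaking up decoy. Make one set of virus and decoy mixtures, split it between the lines, and normalize each to its own untreated control. Repeat at a fivefold lower input, staying within the linear range. If the gap closes, input was responsible. I would do this first, as it fits on the same plate as the titration.

If inhibition instead plateaus at a low level, suspect another entry route or false signal. Receptor knockout or a blocking antibody tests the former, while envelope-free particles and, for lentivirus, a reverse transcriptase inhibitor reveal background and luciferase carryover. Leave out polybrene and spinoculation, which can weaken apparent inhibition.

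If the difference survives, report both IC50s and use primary target cells to judge which is more relevant. If your binding assay was on ice, it may have missed an effect on stable attachment, which can differ between lines. Before concluding that the decoy spares attachment, measure total cell-associated virus in both after 20 minutes at 37°C and a wash, without trypsin.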